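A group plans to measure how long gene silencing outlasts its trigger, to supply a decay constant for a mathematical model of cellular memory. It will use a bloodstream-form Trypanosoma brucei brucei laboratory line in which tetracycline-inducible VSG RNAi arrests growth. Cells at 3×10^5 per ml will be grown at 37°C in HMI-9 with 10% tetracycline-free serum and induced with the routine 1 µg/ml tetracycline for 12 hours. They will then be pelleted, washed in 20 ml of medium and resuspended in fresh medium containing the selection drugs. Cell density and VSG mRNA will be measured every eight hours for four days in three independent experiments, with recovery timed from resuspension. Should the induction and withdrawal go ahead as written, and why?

Your model needs the delay before recovery to reflect silencing that persists after induction has stopped. A slow return of VSG mRNA would look just the same if tetracycline were still acting.

The serum is tetracycline-free, which removes one source. Carryover is less clear. If each spin leaves 0.1 ml, the wash reduces 1,000 ng/ml to 1,000 × 0.1/20 = 5 ng/ml, and resuspension in an assumed 10 ml gives 5 × 0.1/10 = 0.05 ng/ml. That is probably harmless, but it ignores drug retained by cells and released later. These systems can respond to low nanogram-per-millilitre concentrations, so the routine dose risks prolonging induction. Three repeats would simply reproduce that bias.

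Recovery could also mislead in the opposite direction. VSG RNAi strongly selects for cells that no longer respond, and the selection drugs preserve resistance markers without guaranteeing functional RNAi. Assuming an eight-hour doubling time, four days allows 96/8 = 12 doublings, or 2^12 = 4,096-fold expansion. If arrested cells die or recover poorly, a rare unresponsive minority could restore both density and bulk VSG mRNA, and you would be fitting its outgrowth.

Eight-hour sampling is reasonable for a recovery lasting days, and routine dilution will prevent crowding.

I would therefore not go ahead exactly as written. Keep the 12-hour induction, but first pilot the lowest dose giving full knockdown, with three washes, against your original protocol, and adopt the lower dose once further washing no longer speeds recovery. Then re-induce the recovered cultures in each experiment to confirm that they still arrest, and fit the mRNA decay constant only where they do.

I expect any residual drug to lengthen the apparent memory, although the pilot may show little difference. I am confident both checks are worthwhile, but unsure whether enough arrested cells will recover to yield a meaningful constant.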